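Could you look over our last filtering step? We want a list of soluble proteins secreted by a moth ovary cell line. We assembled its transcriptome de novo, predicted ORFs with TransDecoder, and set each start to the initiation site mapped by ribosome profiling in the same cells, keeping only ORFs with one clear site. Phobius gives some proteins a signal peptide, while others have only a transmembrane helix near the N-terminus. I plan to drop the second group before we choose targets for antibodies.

Go ahead and drop them. An early helix deserves a second look when the start codon is only a software prediction. TransDecoder can begin too far upstream, and the added residues can make Phobius read a signal peptide as a transmembrane segment. In that case, you would trim to the nearest methionine upstream of the helix and predict again before discarding anything.

Your starts, however, come from initiation sites mapped in these very cells. Phobius is already seeing the N-termini that the ribosomes make. Shortening them would remove real sequence and could make a true membrane anchor look like a signal peptide.

The plan is therefore the standard one. Keep the proteins with a predicted signal peptide, remove any that also have a transmembrane helix in the mature chain, and choose your antibody targets from the remainder. When you report the list, say that it covers only ORFs with one clear initiation site, and that it leaves out proteins secreted without a signal peptide.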